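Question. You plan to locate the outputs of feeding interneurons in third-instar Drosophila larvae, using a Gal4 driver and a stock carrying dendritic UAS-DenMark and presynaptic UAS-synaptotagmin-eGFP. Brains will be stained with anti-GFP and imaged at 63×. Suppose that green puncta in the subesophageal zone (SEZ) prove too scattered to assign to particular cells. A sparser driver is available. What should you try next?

Model answer. Changing drivers assumes that the driver accounts for everything visible, and that the detector is silent wherever it has not been switched on. Yet nominally silent components often keep working a little, and a sensitive measurement credits their contribution to whatever is under study.

Electrophysiologists meet this in neutrophils. They replace chloride with bulky gluconate to abolish an anion current, but gluconate still passes through the channel and inflates the small currents they want to measure.

Here, any reporter made without Gal4 would be brightened by the antibody and counted as output. A sparser driver would leave those puncta in place, while making them look more convincing.

This reporter can give aberrant green SEZ staining with unrelated drivers, probably through Gal4-independent expression. The evidence is qualitative, so in these larvae it is a suspicion to test. The next cross should therefore be the same stock to flies without Gal4. Stain and image stage-matched progeny beside the experimental larvae, with identical settings. Map the interneurons separately with a membrane marker, and accept only puncta that follow their branches in single sections and clearly exceed the controls at that location. Until then, make no claim of SEZ output.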